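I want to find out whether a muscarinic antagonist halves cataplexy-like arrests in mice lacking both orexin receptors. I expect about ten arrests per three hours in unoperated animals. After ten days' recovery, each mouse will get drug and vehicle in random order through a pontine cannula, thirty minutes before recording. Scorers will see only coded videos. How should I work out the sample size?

Scoring bias is the usual worry with these arrests, but your coded videos take care of it. I would look instead at how much is done to the animals in the condition you count as untreated. Whenever a reference condition produces the hoped-for change by itself, it uses up the range in which that change could be measured. An antiviral coating can seem useless beside bare steel for this reason, because long wet contact with the metal alone can leave little virus to recover.

Your bare steel is the implant and vehicle infusion. A calculation based on ten arrests would promise ample power from a handful of mice, and you would probably miss a working antagonist.

Expect pontine cannulation plus vehicle to cut arrests by about 95%, although intraperitoneal saline leaves them near normal. Stress is probably responsible, and the figure rests on little evidence. Start from a vehicle count of m = 0.5 and a rate ratio of R = 0.5. For 80% power at the two-sided 5% level, n = 7.85 × [1/m + 1/(Rm)] / (ln R)², or nearly 100 mice. A small cohort could reveal only a large increase. Pilot longer recovery or remote infusion, neither yet proven, and recalculate from the vehicle count you obtain.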